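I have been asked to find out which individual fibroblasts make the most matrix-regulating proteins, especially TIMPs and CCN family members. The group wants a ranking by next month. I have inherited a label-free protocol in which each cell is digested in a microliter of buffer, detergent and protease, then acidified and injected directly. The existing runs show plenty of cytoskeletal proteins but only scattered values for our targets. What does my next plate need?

My targets are cysteine-rich, so without reduction I would be ranking cells on very few usable peptides. I will put fresh 1 mM dithiothreitol in the digestion mix, acidify to about pH 2 as soon as digestion ends, and inject from a cold plate. Acid preserves the free thiols, so I can skip alkylation. I must also remove fixed carbamidomethylation from the search.

This does not help in every lab. Before ranking anything, I will compare size-matched cells with and without the reductant, match-between-runs off, checking cysteine peptides and overall depth.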